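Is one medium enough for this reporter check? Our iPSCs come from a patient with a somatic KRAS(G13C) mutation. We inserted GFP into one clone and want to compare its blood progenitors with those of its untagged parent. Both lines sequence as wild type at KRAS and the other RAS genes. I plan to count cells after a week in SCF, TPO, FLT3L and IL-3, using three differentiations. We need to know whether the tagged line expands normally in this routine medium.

Yes, your routine medium is the right place to test it.

A single cocktail becomes misleading when you compare heterozygous KRAS(G13C) progenitors with wild type. The mutants can survive and cycle better in SCF plus FLT3L but yield fewer cells with IL-3, so the recipe can decide the winner. Findings differ between labs, and anyone making that comparison should check their own lines with and without IL-3.

Both of your lines are RAS wild type, however. The patient's mutation is in neither culture, so it cannot interact with the cytokines. Go ahead as follows.

1. Differentiate the tagged and parental lines side by side on three separate occasions, using similar passage numbers. Decide beforehand how large a growth difference you would accept.
2. Sort lineage-negative CD34+CD43+ cells and seed equal viable numbers in replicate wells. This keeps differences in progenitor production out of your expansion measurement.
3. Culture both lines for seven days in the same batch of your four-cytokine medium, on the same feeding schedule.
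4. Harvest each whole well and add a viability dye and a known number of counting beads. Make sure that GFP spillover does not distort either gate.
5. Calculate viable cells as viable events × beads added / bead events. Divide by the number seeded to obtain fold expansion.
6. Average the replicate wells, then calculate the tagged-to-parental ratio for each differentiation. Report those ratios with their uncertainty, treating the differentiation as the independent unit.

If the ratio and its interval sit within your acceptable range, you can say that the reporter line expands normally in this medium. If it consistently lags, examine a second tagged clone and check the karyotype, as you would after any editing experiment.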